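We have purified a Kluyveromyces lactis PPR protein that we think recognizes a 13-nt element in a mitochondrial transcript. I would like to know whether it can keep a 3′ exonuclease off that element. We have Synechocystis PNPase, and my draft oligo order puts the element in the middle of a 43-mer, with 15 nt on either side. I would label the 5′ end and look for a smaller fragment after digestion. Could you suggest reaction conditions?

Revise the order so that the RNA finishes 0–1 nt beyond the complete element, with a 3′ hydroxyl and 0–2 nt upstream. Given a 15-nt tail, PNPase may get started and carry on through your bound protein's site, producing a false negative.

For a first attempt, combine trace labelled RNA and about 1 µg protein in 15 µL for 20 minutes on ice. Follow with 0.2 µg PNPase for 30 minutes at 25°C in 2 mM magnesium and 2 mM phosphate.

Your readout is how much RNA remains intact relative to a protein-only sample. No smaller fragment is expected, and protection may be incomplete. Survival should climb with protein dose and vanish with BSA or a similar nonbinding RNA. If nothing survives, check binding to that oligo by gel shift.

Support for this design comes from one protein, and labs differ in what they find, so test the 43-mer alongside it. Leave boundary mapping for a separate Dis3 digest, using about 9 nt upstream and 12 nt downstream.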